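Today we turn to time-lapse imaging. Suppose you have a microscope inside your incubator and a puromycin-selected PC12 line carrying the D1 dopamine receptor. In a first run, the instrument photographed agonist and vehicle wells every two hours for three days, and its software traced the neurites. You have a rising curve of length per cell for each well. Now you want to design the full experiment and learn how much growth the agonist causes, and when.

Neurite length reflects accumulated stimulation, including any that the cells supply themselves. PC12 cells store and release dopamine, and you have given them a receptor for it. Expect the vehicle curve to climb substantially, however carefully you selected the line. Frequent imaging cannot fix that, and neither can subtracting the first frame, because cells that are already responding leave your agonist less to add.

The remedy is to block the receptor while you grow the cells, then deplete their dopamine while you film them.

Keep 10 µM haloperidol in the culture, ideally from transduction onward. It favors D2, but at this dose it blocks D1 too. Use collagen I and RPMI containing glutamine, 10% horse serum and 5% fetal bovine serum. Seed the imaging plate with the blocker still present. A day later, wash thoroughly, since any residue makes the agonist look less potent.

If you stopped there, spontaneous growth would resume. So give every assay well, vehicle included, 10 µM reserpine, which prevents vesicles from loading dopamine, and leave it in until the last frame. Use a pilot to choose the wash count and any pretreatment, aiming for healthy cells, a flat baseline and a strong response.

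Add your agonist, include 10 µM SKF81297 as a positive control, and record for 48 to 72 hours. At each time point, the response is length per cell with reserpine and agonist, minus length per cell with reserpine and vehicle.

How do you know it worked? Untreated D1 cells should outgrow parental cells, and either reserpine or 10 µM SCH-23390 should suppress the excess. If only SCH-23390 does, consider incomplete depletion or constitutive activity. Agonist should bring growth back, which argues against toxicity, and that growth should yield to 10 µM U0126 but resist 30 µM H89.

Do run those controls. Self-stimulation is inferred from drug effects in one line, and these doses are starting points, unvalidated for ranking potency.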